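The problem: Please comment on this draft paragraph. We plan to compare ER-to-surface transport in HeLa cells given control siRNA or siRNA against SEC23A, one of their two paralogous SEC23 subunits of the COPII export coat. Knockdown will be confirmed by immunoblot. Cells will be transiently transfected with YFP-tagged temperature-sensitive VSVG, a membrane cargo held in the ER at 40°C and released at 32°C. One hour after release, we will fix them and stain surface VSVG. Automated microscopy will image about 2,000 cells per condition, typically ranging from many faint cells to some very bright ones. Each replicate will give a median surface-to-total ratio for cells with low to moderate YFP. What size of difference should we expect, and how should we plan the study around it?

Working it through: Let's start with how much coat the cells would lose. If the two paralogues contribute similarly, an 80% knockdown of SEC23A leaves about 60% of total SEC23. I don't know the split in your HeLa stock, and as far as I know either paralogue can support VSVG export. A convincing blot therefore needn't mean slow transport.

Could the hour be so long that everything catches up? Using remembered rates of roughly 3% per minute for both ER exit and Golgi exit, a little over half the cargo has reached the surface by then. Halving the ER rate would bring that to about 35%, so the time point can show a defect. Counting noise isn't the obstacle either, since 2,000 cells will pin down a median far more tightly than separate transfections will agree.

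What bothers me is which cells you keep. Holding VSVG at 40°C builds a stockpile that arrives at the exit sites all at once. A faint cell has a small stockpile, and the remaining SEC23B may clear it at nearly the normal rate. A cell with ten or thirty times more could exceed export capacity, and there, losing 40% of the coat could cost a comparable share of the flux. Your low to moderate gate selects the cells best able to hide the defect.

There is a good reason for that gate, because very bright cells may misfold cargo or saturate later steps even in controls. But comparing conditions at matched brightness accounts for much of that, and you are already collecting those images.

For the gated median, then, I would expect little or no difference, probably under 10 to 15%. I'm fairly confident of that, and less sure that bright cells will show a drop of perhaps a third. Keep the whole unsaturated imaging range, and make the primary comparison the surface-to-total ratio against YFP level, in bins fixed beforehand. Include a combined SEC23A and SEC23B knockdown in a three-replicate pilot to establish that the assay responds, then size the study from the variation between those replicates.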